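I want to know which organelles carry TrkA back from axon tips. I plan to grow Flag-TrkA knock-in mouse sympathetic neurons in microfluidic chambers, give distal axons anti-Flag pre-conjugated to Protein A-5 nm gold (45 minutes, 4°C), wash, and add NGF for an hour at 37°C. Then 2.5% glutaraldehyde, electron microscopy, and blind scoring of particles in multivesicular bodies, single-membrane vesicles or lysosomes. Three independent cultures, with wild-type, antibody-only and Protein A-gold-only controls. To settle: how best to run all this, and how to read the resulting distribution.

I'll follow a gold particle from the axon tip. At 4°C it should bind surface Flag-TrkA with little uptake, and washing leaves a defined starting cohort. Stray gold could enter by fluid uptake, but the wild-type and gold-only controls measure that, while antibody alone shows what dense specks I might mistake for gold.

Could the label redirect the receptor? Protein A-gold can carry several antibodies, and clustering can promote internalisation or degradation. To change my answer, though, it would have to reroute a large share of receptors. With small gold on an extracellular tag and NGF driving uptake, I think that unlikely. I'd use minimal, aggregate-free conjugate and confirm that transport depends on NGF.

Further along, acid or proteases could separate gold from TrkA, leaving it to accumulate in lysosomes. Within an hour, much of it spent travelling, I expect little of this in axons, though I'd interpret somatic lysosomal gold more cautiously.

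I'd therefore run it as planned, maintaining fluidic isolation and following glutaraldehyde with osmium and light staining so that 5 nm particles remain visible. I'd score distal axons, proximal axons and somata separately, since only gold beyond the barrier has demonstrably travelled back. I'd count both particles and labelled organelles per culture, checking adjacent sections because a grazed multivesicular body can resemble a simple vesicle. The dominant proximal-axon class, probably multivesicular bodies, is the main carrier at one hour. I'd also record limiting-membrane versus internal-vesicle gold, while remembering that location alone doesn't establish signalling.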